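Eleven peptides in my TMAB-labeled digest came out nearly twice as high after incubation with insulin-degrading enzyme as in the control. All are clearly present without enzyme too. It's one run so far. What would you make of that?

My best bet is that they are products of the enzyme, provided most other peptides sit near 1:1 and the eleven pass the sequence check below. Being present in the control doesn't argue against that. A digest often contains both a short peptide and longer, incompletely cleaved forms, and insulin-degrading enzyme can add to the existing pool by cutting those. Modest cleavage of an abundant precursor can easily double a minor fragment. With one run, though, they are only candidates.

I'd check four things in the existing data:

- Read the sequences. If nearly all contain Tyr, His or Cys, suspect the control's tag first. Impurities in some TMAB preparations iodinate Tyr and His or cyanylate Cys, and losing half the control signal looks like a doubling. Search for iodination (+125.897 or +251.793 Da) and cyanylation (+24.995 Da). By default, exclude all peptides with these residues from quantification, including the unmodified forms, since those are what gets depleted.
- Look for longer peptides that contain the eleven and fell with enzyme. Finding the complementary fragments strengthens the case, although pieces without a free amine will be unlabeled. If all eleven have both ends matching the original digestion protease, be more cautious, since residual protease or a contaminant could be finishing missed cleavages.
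- Plot all the ratios. If the whole distribution is shifted upward, suspect unequal labeling, recovery or mixing. Normalize to unchanged peptides, because summed intensity makes survivors appear to rise when major substrates disappear.
- Inspect the raw spectra. Weak signals, coeluting ions and overlapping isotope envelopes can all inflate a ratio, especially for singly tagged peptides in channels only 3 Da apart. Correct for overlap and check that charge states agree.

Then repeat with three independent incubations per condition, swapping the labels. Include no enzyme and three enzyme concentrations at tenfold steps. Real products should rise with enzyme, though they may fall at the highest dose as they are cut again. A labeling artifact will stay with the tag.

Add a control with inactive enzyme, ideally a catalytic mutant, or otherwise enzyme pretreated with 1 mM 1,10-phenanthroline. If the rise persists and doesn't follow the tag, suspect another protease or added protein reducing losses to the tube, the latter especially if the eleven are hydrophobic. Low-binding tubes help there.

If it remains ambiguous, incubate one or two synthetic candidate precursors with the enzyme and look for the fragments directly.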